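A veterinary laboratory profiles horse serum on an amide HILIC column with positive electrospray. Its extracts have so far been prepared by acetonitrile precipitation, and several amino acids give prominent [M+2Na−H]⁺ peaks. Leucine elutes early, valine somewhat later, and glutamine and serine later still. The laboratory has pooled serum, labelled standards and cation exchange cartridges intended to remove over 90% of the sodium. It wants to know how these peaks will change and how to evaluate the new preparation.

**Question 1. Will all four adduct peaks shrink?**

Probably not. Roughly, adduct area ∝ recovery × ionization efficiency × adduct fraction. Sodium forms adducts but also suppresses ionization, so removing most of it can restore efficiency while leaving enough to form adducts.

Locate sodium using its formate cluster at m/z 226.95. If glutamine and serine elute after it, expect their adduct areas to rise. Expect a decrease for early, less polar leucine, and perhaps no change for valine. Evidence is limited, the explanation is unproven, and polarity has not been separated from retention, so measure the changes in your serum.

**Question 2. How should the extracts be prepared?**

Precipitate 100 µL of serum with 300 µL of cold acetonitrile. Pass the supernatant through a conditioned 30 mg mixed-mode strong cation exchanger, keeping the flow-through. Elute with 500 µL of methanol, then 500 µL of 1:1 methanol and water, both containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which releases sodium. Combine all three fractions, dry them and reconstitute in 100 µL of 90% acetonitrile.

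Prepare matched, precipitated-only extracts too, and an extraction blank, since cartridge plasticizers may suppress early peaks.

**Question 3. How can the laboratory tell whether the cleanup helped?**

Confirm that the sodium cluster fell, then compare absolute areas of protonated ions and adducts separately. Both can rise together.

Next, infuse labelled analytes after the column while injecting each extract type and a solvent blank. For each ion, plot 100 × (extract signal / blank signal) − 100 against time. Negative values show suppression. A higher adduct trace after cleanup, at that analyte's retention time, suggests that restored ionization outweighs reduced sodium supply.

Check eight spiked levels, requiring at least five within ±15% of nominal, because adduct responses can saturate. Finally, check for losses. Choline and thiamine can be almost entirely retained, and arginine partly so.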